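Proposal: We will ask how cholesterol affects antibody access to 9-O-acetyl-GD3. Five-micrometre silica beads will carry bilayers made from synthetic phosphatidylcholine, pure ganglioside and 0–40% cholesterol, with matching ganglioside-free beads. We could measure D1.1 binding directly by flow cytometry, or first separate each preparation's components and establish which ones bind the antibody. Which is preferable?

Review: Direct staining credits one molecule with everything an antibody sees. That can mislead when the recognised feature also sits on other carriers, which go unexamined if nobody expects it to withstand analysis. In pre-B leukaemia lysates, D1.1 detects numerous proteins even after SDS-PAGE and transfer, probably through similar sugars. They include a 75 kDa band and a 100 kDa band attributed to sialylated nucleolin, so staining of those cells cannot be assigned to ganglioside alone.

However, that requires glycoproteins, and your bilayers are assembled from three defined lipids. Separation would only return your ingredient list. Take the first route: stain the beads, subtract the matching blanks, and report the difference as binding to the ganglioside.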